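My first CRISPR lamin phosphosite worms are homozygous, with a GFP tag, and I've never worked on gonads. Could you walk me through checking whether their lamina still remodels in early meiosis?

Test whether GFP-lamin shifts from the rim to the interior of early meiotic nuclei and whether detergent washes it out, using worms with identically tagged wild-type lamin as your control. You need both, because a mutant's remaining phosphosites may allow normal extraction without the normal shift.

Pick L4s and leave them for 20 to 24 hours at 20°C. Put about ten in 15 µl of egg buffer with 1 mM levamisole on a coverslip, and cut behind the pharynx so the gonad spills out. Practice on spare worms for an afternoon first.

Add Triton X-100, starting at 0.1% final for one, three or five minutes, and include buffer-only samples. Then fix in 2% formaldehyde for five minutes, lower a polylysine slide on top, freeze on a metal block in dry ice and flick off the coverslip. Give it just one minute in cold methanol to spare the GFP, wash in PBS-Tween and mount with DAPI.

From the gonad's closed tip, you'll see roughly 20 rows of round nuclei, then crescent-shaped chromatin marking early meiosis. Using identical confocal settings, measure background-subtracted rim and interior intensity in both zones, in ten gonads per condition on three days. Use single planes through the middle of each nucleus, since projections mix rim and interior.

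For each buffer-only gonad, divide the mean meiotic rim to interior ratio by the mitotic one. Controls should fall below one, and mutant values consistently closer to one suggest a defect even if extraction looks normal.

For extraction, use the meiotic to mitotic rim intensity ratio. Detergent should lower that ratio in controls. If it doesn't, increase the Triton to 0.5% for five minutes before judging the mutant. A smaller drop in your mutant suggests impaired remodeling, even if the worms are fertile.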